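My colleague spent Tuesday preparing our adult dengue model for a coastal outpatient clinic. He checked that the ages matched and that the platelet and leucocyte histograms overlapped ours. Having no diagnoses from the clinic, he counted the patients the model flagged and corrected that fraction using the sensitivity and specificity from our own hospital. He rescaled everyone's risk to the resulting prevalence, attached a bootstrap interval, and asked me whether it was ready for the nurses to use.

Get laboratory-confirmed diagnoses from the clinic before releasing anything. Recent representative records will do. Otherwise, test consecutive eligible patients, flagged or not. About 400 will fix prevalence within five percentage points.

His correction assumes that our sensitivity and specificity hold on the coast, which overlapping histograms cannot show. Patients may arrive on a different day of fever or with different competing illnesses. The calculation divides by sensitivity + specificity − 1, so if that equals 0.4, an unrelated four-point change in the flagged fraction becomes ten points of prevalence. Every bootstrap resample shares this bias. Expectation-maximisation rests on a similar assumption, and plain averaging, though sometimes closer, is drawn towards our own prevalence.

Once the confirmed prevalence π is available, redo the rescaling from the original predictions, multiplying their odds by π(1 − t)/[t(1 − π)], where t is the training prevalence. Check deviance and calibration on held-out confirmed patients, refit the intercept and slope if necessary, and select the nurses' threshold locally.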